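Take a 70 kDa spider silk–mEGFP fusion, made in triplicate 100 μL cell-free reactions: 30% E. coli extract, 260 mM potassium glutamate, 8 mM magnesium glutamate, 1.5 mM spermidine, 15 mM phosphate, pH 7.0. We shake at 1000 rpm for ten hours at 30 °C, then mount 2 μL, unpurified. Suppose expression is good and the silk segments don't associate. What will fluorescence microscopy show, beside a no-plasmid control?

I'll start with how much protein there is. Good expression might give roughly 0.2 to 1 mg/mL, or 3 to 15 μM of a 70 kDa fusion, which is easily visible above extract autofluorescence. Synthesis will probably run down within a few hours, while mEGFP matures in tens of minutes. With air above a shaken 100 μL reaction, ten hours should leave most of it fluorescent.

Could the tags clump by themselves and imitate silk assemblies? Ordinary EGFP dimerizes weakly, but the monomeric mutation pushes the dissociation constant into the tens of millimolar, over a thousand times my estimated concentration. Potassium glutamate at 260 mM resembles bacterial cytoplasm and is far from the molar salt levels used to precipitate GFP. Shaking can denature protein at the air interface, but a monolayer over roughly a square centimetre holds only about 0.2 μg, against 20 to 100 μg of fusion. That surface is continually renewed, yet around a milligram of extract protein, much of it less stable than mEGFP, competes for it. Unfolded GFP also goes dark, so I don't expect this to produce many bright particles.

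I also wonder about precipitates from the mixture itself. Ten hours of shaking may aggregate some extract protein, and accumulating phosphate may bring down a little magnesium. These solids should form in the no-plasmid reaction too, and they would have to concentrate the fusion severalfold to stand out against a bright solution. Merely trapping the surrounding liquid wouldn't do that.

So, if the silk segments don't associate, I expect a bright, essentially uniform green field in all three reactions, without a population of fluorescent droplets, fibres or puncta. At the same exposure, the no-plasmid control should be nearly dark, with faint autofluorescence. Either may contain an occasional speck of debris or a bubble.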